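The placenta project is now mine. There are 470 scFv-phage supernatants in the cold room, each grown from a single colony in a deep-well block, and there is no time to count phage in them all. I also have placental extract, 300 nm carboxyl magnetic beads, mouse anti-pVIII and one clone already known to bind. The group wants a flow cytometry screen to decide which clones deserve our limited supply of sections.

What worries me most is that one cutoff has to serve wells with very different yields. Some phage always stick nonspecifically. If I wash and then stain, as I normally would, a prolific nonbinder could look convincing. I should leave the free phage in during the primary antibody step. They probably mop up excess antibody and carry it off in the wash. That mechanism is unproven, but the order can give low, level background over roughly 10^8 to 10^10/mL.

First I'll couple the extract covalently and check that antibodies to known placental proteins bind the beads. Then I'll dilute phage lacking scFv across our likely titres and stain with and without an early wash, keeping the flatter, less variable workflow. The known binder goes in too, since competition could dim it. The approach rests on one system and on background rather than sensitivity, so this check matters, especially if I try detergent, blocker or different beads.

Assuming it holds, this is my bench sequence.

1. I mix 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant and leave them overnight at 4°C.
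2. I add mouse anti-pVIII to 1 µg/mL with no spin, wash or buffer change, then shake for an hour at room temperature.
3. I spin at 8,000 × g for 10 minutes, adapting this to our plates, discard the liquid and wash once in PBS.
4. I stain with fluorescent anti-mouse at about 4 µg/mL and record the geometric mean of 10,000 events.
5. I divide by the average of the control series and flag ratios of two or more, an arbitrary but usable line.

If signals seem weak, I mustn't raise the anti-pVIII without repeating the controls, because extra antibody could undo the benefit. Hits get titred, sequenced and tried on sections. Brightness also reflects yield, display and antigen abundance, so I expect some hits to fail and some faint binders to be missed.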